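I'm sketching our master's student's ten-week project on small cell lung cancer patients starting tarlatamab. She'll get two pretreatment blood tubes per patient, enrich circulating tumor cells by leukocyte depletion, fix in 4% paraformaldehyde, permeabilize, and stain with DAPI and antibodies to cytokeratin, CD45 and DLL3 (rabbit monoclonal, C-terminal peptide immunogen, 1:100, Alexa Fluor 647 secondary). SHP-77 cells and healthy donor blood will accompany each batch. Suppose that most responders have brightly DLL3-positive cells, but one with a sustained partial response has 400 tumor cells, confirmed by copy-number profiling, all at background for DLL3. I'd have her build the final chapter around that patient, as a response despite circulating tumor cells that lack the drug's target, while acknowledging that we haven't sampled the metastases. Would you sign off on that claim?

The claim needs these to be tumor cells, the stain to have worked, and a negative stain to mean that the drug has nothing to bind. Copy-number profiling settles their identity. With 400 cells, I'm not worried about an unlucky draw from a largely positive circulating population, and leukocyte depletion avoids selecting on a tumor surface marker.

Could the staining have failed? If SHP-77 is bright in that batch, a bad antibody dilution or secondary is unlikely, and the bright cells in other responders show that the protocol works on patient material. Permeabilization should make an internal epitope accessible. The metastases might express DLL3 when the circulating cells don't, but the proposed wording already allows for that.

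That leaves what the antibody actually recognizes. DLL3 is a type I membrane protein, so its C terminus is cytoplasmic, whereas tarlatamab binds the extracellular region. I would be inferring the absence of one end of the protein from failure to detect the other. DLL3 has splice forms with different C termini, and a truncation could also remove the antibody's epitope while leaving a membrane-anchored protein that the drug can bind. SHP-77 and donor blood would reveal neither, and copy-number profiling wouldn't resolve them.

I have no evidence that this patient has such a variant. Still, I'd be choosing the patient precisely because a DLL3-directed drug worked despite a negative stain, which is where a mismatch between epitopes would be most likely to turn up. T cell engagers can also act at antigen densities below what immunofluorescence detects, so even a second negative stain would support only "undetectable". The caveat about metastases covers neither problem, because both concern the circulating cells themselves. The second tube offers a cheap test of the epitope question, provided its cells are preserved at collection.

I'm confident that I shouldn't sign off on "lack the drug's target". I'd have her bank cells from each second tube and stain this patient's with a validated antibody to the DLL3 extracellular domain before building the chapter around them. Until then, she should describe a response despite circulating tumor cells with no detectable C-terminal DLL3 staining.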